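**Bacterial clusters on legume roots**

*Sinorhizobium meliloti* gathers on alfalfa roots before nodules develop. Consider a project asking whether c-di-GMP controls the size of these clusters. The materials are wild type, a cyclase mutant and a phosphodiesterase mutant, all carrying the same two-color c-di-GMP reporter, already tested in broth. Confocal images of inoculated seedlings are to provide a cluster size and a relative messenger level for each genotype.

These two quantities require separate seedlings. Identical plasmids need not have identical effects, since the strain richest in c-di-GMP expresses the reporter most. Its clusters may be disrupted on the host despite normal behavior in broth, spoiling the reading and even reversing the size ranking.

Prepare a version of each genotype carrying only constitutive GFP. Assign most plants to these versions and take all sizes and counts from them, zeros included. Image reporter plants at the same dose and time.

Next, compare cluster area, number and compactness within each genotype, beginning with the strongest responder. A third label, such as constitutive mCherry, identifies the outlying construct when versions conflict. Only where they match should clusters be outlined in the reporter's constitutive channel and scored as (responsive − background)/(constitutive − background). Elsewhere, state that the level on roots could not be measured reliably, and label culture values as indirect.

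Such disruption is known only qualitatively, from a single sensor and strain. The paired comparison establishes whether it occurs on alfalfa.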